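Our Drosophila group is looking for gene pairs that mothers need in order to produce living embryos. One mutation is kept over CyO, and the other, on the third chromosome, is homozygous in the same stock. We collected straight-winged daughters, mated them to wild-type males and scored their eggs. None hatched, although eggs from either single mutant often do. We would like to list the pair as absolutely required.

The usual approach assigns the hatch rate to the mother's genotype alone, overlooking that all the mothers came from one balanced stock.

Write the expected hatch fraction as V(g, s), where g is genotype and s is stock history. Counting estimates V at one value of s. More eggs reduce sampling error, but only changing s can show whether it matters.

It can matter in C. elegans. There, mus-81; him-6 and slx-1; him-6 mothers give no viable progeny when derived from him-6/nT1, yet roughly 15–20% when the other locus is balanced over hT2, making hT2 the better choice. The mechanism is unknown, background differences remain possible, and this does not establish a similar effect of CyO.

To test your flies, rebuild the stock with the third-chromosome mutation balanced instead, or genotype offspring of unbalanced heterozygotes. Score eggs from first-generation homozygous mothers. If some hatch, try propagating the line, genotype survivors and test a second allele. Report both routes, favoring the one those checks support. Until then, report the zero as specific to the CyO stock, noting that the balancer may contribute.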